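Oil droplets labelled with the dye DiD glow less when they also carry the drug curcumin. The mechanism is unknown, but the dimming can be mistaken for cells taking up fewer droplets.

Likewise, blue light makes yeast produce peroxide while bleaching the sensor that peroxide should brighten, so the trace falls as peroxide rises. In both cases, the thing being tested alters the reporter itself.

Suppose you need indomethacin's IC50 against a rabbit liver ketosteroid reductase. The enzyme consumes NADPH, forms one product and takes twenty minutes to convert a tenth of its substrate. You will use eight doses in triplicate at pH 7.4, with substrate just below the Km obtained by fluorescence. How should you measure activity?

Once more, a test compound sits beside a possible reporter, where a change in brightness could pass for a change in activity.

| Role | Droplets | Yeast | Reductase |
|---|---|---|---|
| Treatment | Curcumin | Blue light | Indomethacin |
| Dimmed reporter | DiD | Sensor | NADPH |
| Misjudged quantity | Uptake | Peroxide | Rate |

With human AKR1C3 and a slow substrate, indomethacin blanks can fade faster than reactions, giving negative rates despite a good fluorescence Km. Suspect that the rabbit IC50 could be lost this way too.

The remedies differ. Calibration or a reference sensor can rescue the first two cases, but rescaling NADPH leaves a negative rate negative. Stop the reactions with cold acetonitrile during the linear phase, add an internal standard, and quantify product by chromatography and mass spectrometry. Confirm that enzyme-free blanks contain none. To settle whether fluorescence is usable, record it from those same wells before stopping them, and compare the rates.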